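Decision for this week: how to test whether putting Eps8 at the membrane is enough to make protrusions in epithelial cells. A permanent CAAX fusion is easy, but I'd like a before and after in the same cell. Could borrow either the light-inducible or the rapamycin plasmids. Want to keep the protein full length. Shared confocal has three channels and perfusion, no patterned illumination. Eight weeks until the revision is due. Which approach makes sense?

I'd use rapamycin. It gives you a before and after with full-length Eps8, suits your perfusion setup, and leaves all three channels usable. Light's main advantage is local activation, which you can't easily exploit here.

Pair Lyn11-FRB with fluorescent FKBP-Eps8 and use the third channel for dim Lifeact. Tag the N terminus, since the C terminus binds actin. Start at 2:1 anchor to Eps8 plasmid and pick low expressers, because excess Eps8 can change morphology by itself. Film ten minutes of baseline, perfuse 100 to 200 nM rapamycin, and follow for 30 minutes, taking short stacks every 30 seconds to catch apical protrusions too.

Compare protrusion number or area within each cell across three experiments. Include FKBP without Eps8 plus rapamycin, which controls for mTOR inhibition, and a DMSO perfusion. Rapamycin sticks to tubing, so use your own lines and replace them if cells show recruitment before addition.

If plain FKBP moves but Eps8 doesn't, actin may be holding it. Try releasing it with 500 nM latrunculin A plus rapamycin for 15 to 20 minutes, then wash into rapamycin alone and film immediately. This tests protrusion during actin recovery, so compare with the same pulse without rapamycin.

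Allow two weeks for cloning, one for piloting and three for data, leaving two spare. Make the CAAX fusion in parallel as supporting evidence and a fallback. I'd choose light, using whole-field 488 nm activation, only if the reviewers want reversibility or object to rapamycin.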